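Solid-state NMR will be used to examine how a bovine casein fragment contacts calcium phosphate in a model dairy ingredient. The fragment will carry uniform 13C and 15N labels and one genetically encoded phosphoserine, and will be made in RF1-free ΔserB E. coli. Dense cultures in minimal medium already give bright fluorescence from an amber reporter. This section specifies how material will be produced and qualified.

Fluorescence will not qualify a culture. Without RF1, ordinary amino acids can fill the amber site, leaving up to 90% of a high-density preparation unphosphorylated. We will therefore inoculate complete labelled medium at 1:100, induce at OD600 0.6–0.8 without concentrating, and express at 37°C, or as low as 25°C if solubility demands. Lots will be judged by shifted Phos-tag signal as a proportion of shifted plus unshifted signal, with mass confirmation. Because the expected 80–90% is unverified for casein, an unlabelled pilot will precede production.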